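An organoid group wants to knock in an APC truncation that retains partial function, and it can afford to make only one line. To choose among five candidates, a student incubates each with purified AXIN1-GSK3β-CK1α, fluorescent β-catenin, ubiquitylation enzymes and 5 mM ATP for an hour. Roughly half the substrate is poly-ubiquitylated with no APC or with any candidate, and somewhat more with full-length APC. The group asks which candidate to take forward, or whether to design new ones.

Such data arise when fully active AXIN1-bound kinases drive extensive ubiquitylation unaided.

**Should the candidates be discarded?** No. This baseline caps stimulation at twofold, hiding partial activity.

**What should come before choosing?** Repeat with GSK3 partially inhibited in every tube, which suppresses the no-APC reaction most. Start near 5 µM CHIR-99021 and 30 minutes, titrating to confirm. Full-length APC should stimulate roughly sixfold.

**Which candidate goes forward?** Divide each candidate's gain over no APC by the full-length gain. Choose a reproducibly intermediate one, then verify it in cells.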